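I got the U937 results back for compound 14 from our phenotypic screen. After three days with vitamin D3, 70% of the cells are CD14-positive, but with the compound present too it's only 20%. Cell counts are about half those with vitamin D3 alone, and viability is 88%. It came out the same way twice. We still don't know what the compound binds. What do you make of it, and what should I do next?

The effect looks real, but I wouldn't call it a differentiation block on CD14 alone. Cells that escape differentiation should grow at least as well as controls, so the halved count suggests something else is happening. I'd consider these explanations, in order:

1. The compound is cytostatic or stressful, and blunts CD14 induction along the way. Viability of 88% doesn't exclude this.
2. It inhibits vitamin D signaling or the downstream monocytic program, and also slows growth.
3. The cells differentiate but lack surface CD14, which depends on GPI anchoring and trafficking and can be shed.

To separate them, I'd do the following:

1. Run eight threefold dilutions spanning your screening concentration, with and without vitamin D3, at matched DMSO of 0.1% or less. At 72 hours, measure CD14, CD11b, counts and annexin V. Losing CD14 at doses that spare growth would be encouraging, while overlapping curves favor stress.
2. At your current dose, run qPCR for CYP24A1 and CAMP at 6 and 24 hours, and CD14 and ITGAM at 72 hours. Loss of early induction points to VDR signaling or general transcription, while loss of only the late genes suggests a downstream block.
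3. Make cytospins and measure PMA-stimulated NBT reduction, so you have evidence beyond surface staining. Read these alongside the qPCR, since a trafficking defect could lower CD14, CD11b and NBT together.
4. Save pellets and supernatants. If CD14 mRNA is normal, a blot and soluble CD14 ELISA will help distinguish poor synthesis, retention and release.

Include unstained, compound-treated cells, since compound fluorescence can distort your gates, and compare median intensities, because a modest shift can greatly change percent positive.

If several readouts, including the transcripts, show a block, try another inducer, such as 10 nM PMA, and a second line, such as HL-60, to see how general it is. Then confirm with fresh, purity-checked compound and find an inactive analog before investing in thermal proteome profiling or pulldowns. If the effect never separates from growth inhibition, I'd prioritize other hits.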